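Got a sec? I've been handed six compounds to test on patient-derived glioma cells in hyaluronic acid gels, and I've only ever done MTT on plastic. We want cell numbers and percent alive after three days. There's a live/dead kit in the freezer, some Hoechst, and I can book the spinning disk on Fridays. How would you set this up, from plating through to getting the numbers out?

I'd plate Monday, dose Tuesday and image Friday, using the first week as a pilot with just vehicle and dead controls. In glass-bottom 96-well plates, cast 30 to 40 µL gels containing well-dissociated cells at about a million per mL, and add 150 µL of their usual medium. Fill the edge wells with PBS.

For the screen, use two plates, with five tenfold doses down from 100 µM (solubility permitting) in triplicate. Match DMSO throughout, ideally at 0.1%, and include gel volume when calculating concentrations. Give each plate six vehicle wells and three dead controls, killed with 70% ethanol for 30 minutes and rinsed. Repeat on three separate weeks, narrowing the range.

Assuming yours is the usual kit, stain with 2 µM calcein AM, 4 µM ethidium homodimer and 5 µg/mL Hoechst 33342 in serum-free medium for 45 to 60 minutes at 37 °C. Rinse gently and image unfixed, staggering the plates. Take four 10x stacks per well, 200 µm deep in 5 to 10 µm steps, starting above the glass.

In CellProfiler or Fiji, segment nuclei, score red ones dead and green-only cells live, then hand-check vehicle and top-dose fields for one nucleus per green cell. Some compounds fragment nuclei or leave no Hoechst signal without turning cells red, which skews nuclear counts. If you see that, count calcein bodies plus red dead cells instead, and report the fractions with fragmented or undetectable nuclei. Report live cells relative to vehicle alongside percent alive, which alone misses growth arrest. If cells form inseparable spheres, measure calcein-positive volume instead.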